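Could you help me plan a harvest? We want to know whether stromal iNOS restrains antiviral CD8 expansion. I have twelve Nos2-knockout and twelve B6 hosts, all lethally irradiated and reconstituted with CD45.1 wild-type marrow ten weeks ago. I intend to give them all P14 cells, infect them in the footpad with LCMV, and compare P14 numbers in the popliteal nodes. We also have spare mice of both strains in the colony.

Leave half of each chimera group uninfected, and add infected and uninfected colony mice of both strains. Give everyone the same P14 dose. Irradiated Nos2-deficient hosts can fail to trap circulating lymphocytes even though intact knockouts trap normally. Fewer precursors would then be recruited, and your comparison could point the wrong way. This rests on few animals, so test it in yours.

1. Harvest before effectors leave, piloting around day 4. Count total cells, bystander lymphocytes and P14 cells.
2. For each group, calculate infected over uninfected geometric mean cellularity, then the same ratio for bystanders. A value near one while controls swell signals failed trapping.
3. Fit log count against group, infection and their interaction, and inspect the interaction's confidence interval.
4. If swelling is comparable, compare P14 numbers. An increase in knockout hosts that mirrors intact knockouts supports suppression by radioresistant cells, including any surviving leukocytes.

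If swelling differs, report the stromal role as unresolved and consider conditional deletion without irradiation. Using P14 frequencies will not rescue the comparison.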